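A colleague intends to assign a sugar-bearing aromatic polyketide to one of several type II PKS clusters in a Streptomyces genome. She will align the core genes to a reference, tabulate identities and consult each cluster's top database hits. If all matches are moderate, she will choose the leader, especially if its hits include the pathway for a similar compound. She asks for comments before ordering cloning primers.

The table is useful for collecting candidates, but the final choice needs other evidence. Both of her criteria can favor the same wrong cluster. For griseusin in Streptomyces sp. CA-256286, the competitor wins at every reference gene and alone has a close chemical relative's cluster among its leading hits.

The first revision to try is a genome-wide tblastn search with characterized enzymes for her compound's distinctive sugar. Should the strongest hits lie beside only one complete set of ketosynthase, chain length factor and acyl carrier protein genes, she can provisionally attribute the complete compound to that locus. She need not reserve backbone synthesis for the higher scorer.

Outcomes are not consistent from lab to lab, so she should also quantify every candidate's ketosynthase transcript in matched cultures with and without product. One that rises alone with the compound marks the probable source, and inactivation followed by complementation can confirm it.

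Her first order should be the RT-qPCR primers, with cloning primers to follow for the locus that tracks production.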